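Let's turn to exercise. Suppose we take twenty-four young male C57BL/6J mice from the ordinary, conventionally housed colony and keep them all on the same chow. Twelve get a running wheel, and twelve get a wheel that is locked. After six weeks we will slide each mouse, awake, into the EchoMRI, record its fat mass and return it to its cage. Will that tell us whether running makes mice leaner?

Some of you will hesitate, because you remember that this instrument has trouble with germ-free mice. Those animals carry a caecum of about three grams. Scan one alive, then scan it dead with the caecum out, and the fat reading may have slipped a little or may have halved. With so variable a change, scans alone cannot tell you that germ-free and colonised mice are equally fat. For that comparison, you would have a blinded colleague dissect and weigh the fat depots.

But look at which animals we have today. Runners and controls are both conventional, and they eat the same food. Each will have a normal caecum of roughly half a gram, so neither group brings a great bag of gut contents into the scanner. Notice, too, that every reading comes from a living, intact mouse. Whatever death and dissection do to a scan, they have no chance to do it here.

So we keep the design. We scan both groups with the same settings at the same time of day, and we compare their fat mass as measured.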